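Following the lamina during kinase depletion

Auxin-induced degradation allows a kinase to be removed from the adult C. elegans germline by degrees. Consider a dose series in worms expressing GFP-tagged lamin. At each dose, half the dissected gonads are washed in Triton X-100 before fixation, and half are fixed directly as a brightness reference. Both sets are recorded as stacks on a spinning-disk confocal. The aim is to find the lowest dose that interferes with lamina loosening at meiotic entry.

These images arise from two changes in early meiotic nuclei: lamin becomes soluble in detergent, and some of it moves from the rim to the interior. A partly depleted kinase may supply enough phosphorylation for the first change but too little for the second. Judging by washout alone can therefore overestimate the dose needed.

Build a dose curve from the directly fixed gonads. Select one equatorial slice per nucleus, since projection mixes the compartments, and confirm that the interior is brighter than background. From mean intensities, calculate Q = (rim − background)/(interior − background). For each gonad, divide the mean Q of crescent-shaped transition-zone nuclei by that of mitotic nuclei to obtain D.

Undepleted animals should give D below 1. A rise toward 1 indicates impaired redistribution, even where washout looks normal. Compare each dose with the undepleted group, counting gonads as replicates, and plot extraction alongside, because added detergent resistance marks a stronger defect.

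Evidence for the ratio's greater sensitivity is limited, and no cutoff exists. Anchor your curve with animals lacking CHK-2 activity.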